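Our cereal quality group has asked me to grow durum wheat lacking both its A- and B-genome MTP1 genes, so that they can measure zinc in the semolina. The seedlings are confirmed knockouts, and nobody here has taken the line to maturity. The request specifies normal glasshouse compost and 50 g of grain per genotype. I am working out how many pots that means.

Before counting pots, I need to know whether there will be any grain. In bread wheat, complete loss of MTP1 lets zinc from unamended compost sterilise anthers and carpels alike. Even at half that soil zinc, normal-looking plants fail to self. That knowledge rests on one cultivar, and I cannot assume it holds for durum, so I will try two conditions, each with wild-type siblings.

One set stays in compost. The other gets what restores bread wheat fertility: roots washed thoroughly as seedlings, an equal-volume sand and perlite bed, and only 0.005 µM ZnSO₄ in the feed.

I will give that feed three times each week until ripening, made up with 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES (pH 5.8).

Seed set and anther zinc will guide the scale-up. I must also warn the group that grain raised this way will probably be low in zinc.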